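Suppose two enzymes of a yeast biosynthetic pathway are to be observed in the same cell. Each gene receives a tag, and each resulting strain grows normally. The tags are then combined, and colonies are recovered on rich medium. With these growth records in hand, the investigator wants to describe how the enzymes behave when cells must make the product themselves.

Start from what growth requires: synthesis, uptake and reserves must together meet demand.

Rich medium provides uptake, so growth there says little about synthesis. A healthy single-tagged strain on minimal medium shows only that synthesis survives one disturbance. An enzyme assembly might tolerate one and fail with two.

Known contacts cannot fill that gap. Cleavage of Arg5,6 should leave Arg2's partner, the kinase, free of a C-terminal tag, yet individually tolerated C-terminal tags on Arg2 and Arg5,6 can jointly cause arginine auxotrophy. The assembly explanation is inferred from plate growth in one background.

It follows that you must test the combination with uptake removed. Spot washed untagged, single-tagged and double-tagged cells in tenfold steps from OD 0.5 on rich, minimal and product-supplemented minimal medium, using 1 mM for arginine. A failure unique to independent double-tagged isolates, reversed by product, implicates that pathway.

Next eliminate reserves, which might support one or two divisions. In liquid minimal medium, calculate doublings = log2(final OD / starting OD), then redilute to see whether growth persists.

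Finally, genotype changes which pair fails, so repeat this in every background. Separate or redesign failing pairs.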